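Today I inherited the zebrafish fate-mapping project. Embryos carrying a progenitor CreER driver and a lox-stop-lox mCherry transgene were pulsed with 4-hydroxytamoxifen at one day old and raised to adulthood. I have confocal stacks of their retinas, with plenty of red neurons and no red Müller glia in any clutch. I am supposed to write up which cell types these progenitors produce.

I am tempted to write "neurons only," but that assumes an adult Müller cell would be red if its ancestor had recombined. Nothing in these files establishes that. If this insertion is poorly expressed in glia, every clutch would give the same misleading picture.

So I first need a positive control in that cell type. I will pair this reporter with a driver known to recombine abundantly in Müller glia, identify them with glutamine synthetase staining, and image at the same age and settings. If they stay dark, the missing glia in my stacks are uninformative.

I also need to repeat the original pulse with a reporter inserted elsewhere, keeping driver, dose and timing unchanged. A nuclear reporter validated in adult glia would be best, since bright neuronal processes could obscure faint cells. If labeled glia appear, the first line probably missed them. If both reporters can display glia and neither does after my pulse, a restricted fate becomes credible.

I will look for existing validation before ordering fish. Meanwhile, my draft will say that neurons were detected with this reporter and other descendants remain possible.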